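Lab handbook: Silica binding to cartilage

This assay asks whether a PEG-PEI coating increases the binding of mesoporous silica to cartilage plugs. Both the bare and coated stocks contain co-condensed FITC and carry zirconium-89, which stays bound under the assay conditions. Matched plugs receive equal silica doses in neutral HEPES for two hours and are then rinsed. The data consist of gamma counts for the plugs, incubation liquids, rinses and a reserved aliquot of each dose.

Most people would first divide the counts in each plug by the counts applied, and that is correct here. PEG-PEI complicates comparisons based on fluorescein emission, which it can lower roughly 5- to 20-fold in neutral buffer. These data come from radioactive decay, which is unaffected by the polymer or local pH, so no brightness correction or alkaline dissolution is needed.

1. Subtract the counter background from every reading, because it would otherwise inflate low binding values.
2. Correct all counts to one reference time, so that decay does not penalise tubes counted later.
3. Scale each reserved aliquot to the full dose volume. This gives the activity applied for that formulation.
4. Calculate percentage bound as 100 × plug counts/applied counts, which puts both formulations on the same scale.
5. Add the counts from the plug, liquid and rinses. A total well below the dose points to handling losses or binding to the vessel.
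6. Compare the percentages across replicate plugs and report their spread, since cartilage varies from piece to piece.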